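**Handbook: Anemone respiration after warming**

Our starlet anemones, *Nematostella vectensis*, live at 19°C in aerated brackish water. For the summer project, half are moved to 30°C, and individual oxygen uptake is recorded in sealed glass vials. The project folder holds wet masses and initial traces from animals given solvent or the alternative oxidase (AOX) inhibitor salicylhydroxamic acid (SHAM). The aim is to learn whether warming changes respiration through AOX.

1. **Run vehicle, SHAM, potassium cyanide (KCN) and both drugs at each temperature.** Vehicle minus SHAM is unreliable because, at millimolar doses, either drug alone can roughly double or triple unstressed uptake. Heat can abolish that rise, mimicking a change in AOX.
2. **Pilot SHAM doses with and without KCN.** Laboratories differ on whether stimulation occurs, so look for it in our stock. Choose the lowest dose that maximally suppresses cyanide-resistant uptake.
3. **Use about ten animals per group, plus animal-free blanks for each treatment.** Match solvent, pH and duration, since each can shift rates.
4. **Calculate rate(KCN) − rate(KCN + SHAM).** Base your conclusion on this apparent AOX capacity, because the cytochrome pathway is blocked in both groups. It depends on SHAM's specificity and does not measure normal flux.
5. **Fit a drug-by-temperature interaction with mass and run date.** This tests whether warming changes capacity.
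6. **Report the both-drug residual and signed single-drug changes.** Omit pathway percentages if either drug stimulates or their reductions total well over 100%, since the effects are then not additive.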